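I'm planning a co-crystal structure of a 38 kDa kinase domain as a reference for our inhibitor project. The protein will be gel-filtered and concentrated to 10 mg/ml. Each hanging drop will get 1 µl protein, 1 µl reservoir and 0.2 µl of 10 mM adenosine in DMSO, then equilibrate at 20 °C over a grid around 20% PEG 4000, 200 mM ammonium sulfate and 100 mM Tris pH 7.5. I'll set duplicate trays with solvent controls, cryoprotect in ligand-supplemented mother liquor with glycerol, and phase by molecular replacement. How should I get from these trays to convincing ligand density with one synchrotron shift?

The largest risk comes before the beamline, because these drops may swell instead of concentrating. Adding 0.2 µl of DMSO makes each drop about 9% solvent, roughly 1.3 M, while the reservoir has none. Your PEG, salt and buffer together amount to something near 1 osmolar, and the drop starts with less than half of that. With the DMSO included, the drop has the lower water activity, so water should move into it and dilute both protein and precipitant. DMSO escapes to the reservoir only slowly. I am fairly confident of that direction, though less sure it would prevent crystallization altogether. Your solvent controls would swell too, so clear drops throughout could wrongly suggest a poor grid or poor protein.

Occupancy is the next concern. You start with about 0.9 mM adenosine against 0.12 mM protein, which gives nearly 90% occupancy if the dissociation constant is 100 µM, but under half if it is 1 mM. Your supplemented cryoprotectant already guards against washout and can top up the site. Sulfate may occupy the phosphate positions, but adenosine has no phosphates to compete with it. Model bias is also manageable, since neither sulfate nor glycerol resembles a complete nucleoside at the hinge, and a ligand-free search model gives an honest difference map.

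Could any of this cost you the shift without showing itself beforehand? Ligand leaving solution might, but adenosine is a polar nucleoside that dissolves in water well above the 1 to 2 mM these drops could reach, so it does not depend on the DMSO once diluted. Swelling would be visible within days, and it should ease as the solvent passes into the much larger reservoir. Neither point justifies changing the stock.

Set the trays as planned, and note the drop sizes during your usual inspections so that you don't mistake slow equilibration for a poor grid. Cool a dozen or so co-crystals in the supplemented cryoprotectant, along with a few solvent controls without ligand. Rank them quickly at the beamline, then collect full datasets from the best three or four and one control. Refine with the pocket empty, and accept adenosine when omit density shows both purine and ribose, recurs across crystals and is absent from the control.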